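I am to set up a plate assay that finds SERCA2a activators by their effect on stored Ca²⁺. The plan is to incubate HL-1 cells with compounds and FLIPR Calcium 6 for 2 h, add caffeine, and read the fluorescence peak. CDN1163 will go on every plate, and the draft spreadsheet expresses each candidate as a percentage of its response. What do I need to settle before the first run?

The denominator has to change first. Calling CDN1163 100% suggests that it gives an ordinary caffeine response, only taller. Under these conditions it does raise the peak, but it also lengthens half-decay with dose, from a few seconds to nearly a minute. A spreadsheet of maxima would hide that. I need vehicle as my reference and two numbers per well.

1. I'll start with one plate carrying 0.1% DMSO and CDN1163 at 1, 5, 15 and 50 µM, with matched solvent.
2. After 2 h with compound and dye, I'll record 10 s of baseline, add 10 mM caffeine at 37 °C, and sample every 2 s for 3 min.
3. I'll calculate amplitude as peak minus baseline and divide by the mean vehicle amplitude. Those ratios will make my dose-response curves.
4. I'll calculate half-decay as the time from the peak until the signal has fallen halfway to baseline.
5. If decay lengthens and we need a reference that changes only amplitude, I'll first try a lower dose that still raises the peak. There may be no such clean dose, so it qualifies only if its half-decay stays near vehicle.
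6. I'll plot both measurements across doses for every candidate, separating those that mainly raise the peak from those that also prolong the signal.
7. I'll confirm hits of both kinds by NADH-coupled ATPase assay on cardiac microsomes, allowing that potency can differ more than tenfold from that in cells.

I mustn't discard a candidate for its tail. Slower extrusion through NCX could explain the control's decay, but so could SERCA refilling stores that keep emptying through open RyR2. A tail alone proves neither an off-target action nor a distorted peak.

I'll rewrite the spreadsheet around vehicle, add a half-decay column, and keep CDN1163 to show that each plate responds.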